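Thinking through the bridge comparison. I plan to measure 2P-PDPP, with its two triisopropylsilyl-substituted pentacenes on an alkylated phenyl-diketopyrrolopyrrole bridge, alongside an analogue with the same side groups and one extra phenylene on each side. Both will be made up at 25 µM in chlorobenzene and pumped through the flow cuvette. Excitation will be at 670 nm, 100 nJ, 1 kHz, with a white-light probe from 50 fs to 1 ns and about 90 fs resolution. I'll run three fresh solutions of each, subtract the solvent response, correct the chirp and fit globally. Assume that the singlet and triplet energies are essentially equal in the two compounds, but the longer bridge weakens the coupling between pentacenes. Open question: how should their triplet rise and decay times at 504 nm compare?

Let's draw two arrows, one from the singlet to the triplet pair and one from that pair to the ground state. With the energies matched, the driving forces stay the same. Both steps depend on communication between the pentacenes, so weaker coupling should slow both.

Could neighbouring molecules be doing the fission? At 25 µM they are roughly 40 nm apart, and diffusion brings an encounter only every few microseconds. We would need concentrations hundreds of times higher for collisions to matter within 1 ns. Preformed aggregates would bypass diffusion, but they would have to hold a sizeable share of the molecules, which is unlikely with bulky silyl groups and alkyl chains in dilute chlorobenzene.

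We also have some singlet absorption beneath the triplet band at 504 nm. That could distort a single trace, but our global fit can separate the two by matching singlet loss to triplet growth.

We should therefore see a slower triplet rise and a slower decay in the longer analogue, with 2P-PDPP both forming and losing its triplet pair faster. In the weak-coupling limit, each rate scales with the square of its relevant coupling, so halving that coupling would lengthen the time about fourfold, although the two steps needn't change by the same factor. If the analogue's signal barely decays by 1 ns, we report its lifetime as a lower bound and use longer delays to obtain a number.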